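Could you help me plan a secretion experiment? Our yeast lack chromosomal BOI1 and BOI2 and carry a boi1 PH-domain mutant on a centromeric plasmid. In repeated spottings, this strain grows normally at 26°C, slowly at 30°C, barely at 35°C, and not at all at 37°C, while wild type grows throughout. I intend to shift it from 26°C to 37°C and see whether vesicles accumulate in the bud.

Go ahead with 37°C. Mutants near a lipid pocket sometimes fail at 35°C yet recover at 37°C, possibly because heat raises PI(4,5)P2, so choosing the hottest condition is risky when only the endpoints have been tested. Your spottings already cover the intermediate temperatures in this very strain, and growth is worst at 37°C. One restrictive temperature is enough.

Grow mutant and wild type to log phase at 26°C, move half of each culture to 37°C, and fix samples at matched times. Compare vesicles per bud with both shifted wild type and the unshifted mutant.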